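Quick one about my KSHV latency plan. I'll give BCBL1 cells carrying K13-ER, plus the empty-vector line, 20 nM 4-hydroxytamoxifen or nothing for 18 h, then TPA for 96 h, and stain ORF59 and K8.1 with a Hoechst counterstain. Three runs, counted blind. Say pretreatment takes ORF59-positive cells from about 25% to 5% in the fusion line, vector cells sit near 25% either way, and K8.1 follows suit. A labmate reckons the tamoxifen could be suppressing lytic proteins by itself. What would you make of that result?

The fusion protein is made all the time but stays largely inactive until 4-hydroxytamoxifen binds its ER domain. Your pretreatment therefore does two things in the fusion line: it exposes the cells to the drug, and it switches on K13 before TPA arrives. In the vector line it does only the first.

For your labmate's explanation to work, the drug would have to cut lytic protein expression by about 80% without any help from K13. The vector cells have the same BCBL1 background and get the same dose, timing and TPA, so they should then fall towards 5% as well. They stay near 25%. A small drug effect could hide within counting noise, but a fivefold one could not. The dose fits with that, too. Tamoxifen compounds can inhibit protein kinase C, which is TPA's target, but that generally takes micromolar concentrations, roughly a hundred times your 20 nM or more.

The other numbers hang together. Both lines reach about 25% without pretreatment, so the fusion line reactivates normally while K13 is off. ORF59 is an early lytic protein and K8.1 is a late one, so their falling together points to fewer cells getting into the lytic programme, with the block at or before early gene expression. That makes sense for K13, which activates NF-κB, a pathway that favours latency in these cells.

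If the drop holds across your three blind runs, plot all four groups with each run visible so that people can see the flat vector response for themselves. I would conclude that activating K13 suppresses TPA-induced lytic protein expression, cutting the positive fraction about fivefold, and that your vector control has already answered your labmate.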